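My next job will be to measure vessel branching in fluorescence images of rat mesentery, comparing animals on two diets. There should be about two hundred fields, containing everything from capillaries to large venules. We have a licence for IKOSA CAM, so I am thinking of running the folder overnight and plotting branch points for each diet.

I need to check this tool first. Version 3.2.0 can exceed hand counts about tenfold in mouse skinfold chambers, probably largely through meshing thick vessels and duplicating junctions. Mesentery may behave differently, but similar lengths and neat overlays would not settle that. I will fix a capillary rule, hand-trace representative regions from both diets, and compare branches and length separately with the tool's output for those regions. On the overlays, I will start with the big venules. Unless its counts stay near mine for both diets, densest fields included, I will count by hand.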